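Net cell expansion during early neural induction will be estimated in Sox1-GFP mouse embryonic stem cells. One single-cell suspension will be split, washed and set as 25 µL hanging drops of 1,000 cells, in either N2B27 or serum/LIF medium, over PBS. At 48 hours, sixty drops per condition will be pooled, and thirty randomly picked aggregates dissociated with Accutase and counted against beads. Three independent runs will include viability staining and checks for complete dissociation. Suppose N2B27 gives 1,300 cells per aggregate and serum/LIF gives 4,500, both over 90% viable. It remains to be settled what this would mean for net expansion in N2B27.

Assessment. Dividing 1,300 by the 1,000 cells seeded would suggest 1.3-fold expansion in N2B27, against 4.5-fold in serum/LIF. That calculation requires the bead count to reflect the cells in an aggregate, and an aggregate to contain all the cells in a drop. The first requirement is reasonably covered, since dissociation is checked and both conditions are counted alike. Unequal losses during washing could shift the input somewhat, but are unlikely to produce a reproducible gap of this size from one suspension.

Cell death also deserves consideration. Viability above 90% describes only the material recovered, and cells that died and were shed after serum and LIF withdrawal would escape staining. This prevents attributing a low count to slow division, but does not invalidate net expansion, which properly includes such losses.

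The correspondence between aggregates and drops is less secure. Serum supplies adhesive proteins and affects how cells settle and cohere, so washed cells in N2B27 may form several small aggregates, or leave living cells unincorporated, where serum/LIF yields a single body. Pooling sixty drops erases that information, and picking thirty aggregates at random does not restore it. Three aggregates of 1,300 cells in one drop would represent 3.9-fold expansion, close to the serum/LIF figure, whereas one would represent very little growth. Both cases would pass the viability and dissociation checks, and could recur in all three runs. Since cells normally keep cycling rapidly during the first two days of neural induction, the ambiguity is large enough to reverse the conclusion.

The result would therefore establish smaller aggregates in N2B27 while leaving net expansion undetermined. Divided or incomplete aggregation is a substantial risk, although its occurrence here is unproven. Expansion will instead be measured by collecting the entire contents of a known number of drops, including loose cells, dissociating everything, and dividing viable cells per drop by the number seeded. Aggregates per drop will be recorded before pooling.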